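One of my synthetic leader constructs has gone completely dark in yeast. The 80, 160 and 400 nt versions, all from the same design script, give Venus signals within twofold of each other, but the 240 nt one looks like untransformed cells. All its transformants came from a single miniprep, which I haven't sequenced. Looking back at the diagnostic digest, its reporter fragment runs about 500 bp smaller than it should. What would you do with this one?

I'd set that miniprep aside and get a new clone, because it almost certainly carries a deletion or misassembly. Losing 500 bp takes more than the entire 240 nt leader, so some promoter, Venus or other flanking sequence must be missing too. Every yeast transformant inherited the same DNA, so their agreement says nothing about the leader, and screening more of them won't help.

- Pick four to six fresh E. coli colonies from the original plate and digest them beside the working 160 nt plasmid. The correct reporter fragment should be 80 bp larger than that control, assuming it spans the leader.

- Send one or two correct clones for whole-plasmid sequencing. Include the bad prep if it's cheap, since its breakpoints will show what happened.

- Transform a verified clone and measure three or four transformants alongside the 160 and 400 nt versions and untransformed cells. I'd expect it to land in the same range as the others.

If every clone is short, check the design for an internal site for your cloning enzyme, or a repeat or misplaced overlap that lets the assembly skip a segment. Fix that and reassemble from gel-purified fragments, using a strain such as NEB Stable at 30 °C if repeats are involved. If it still resists, generate another 240 nt leader from the script.

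Only if a sequence-verified clone is also dark would I investigate the leader itself, starting with an accidental upstream start codon or a strong hairpin. While you're sending samples, include the other three plasmids if they haven't been sequenced, since the comparison rests on them too.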